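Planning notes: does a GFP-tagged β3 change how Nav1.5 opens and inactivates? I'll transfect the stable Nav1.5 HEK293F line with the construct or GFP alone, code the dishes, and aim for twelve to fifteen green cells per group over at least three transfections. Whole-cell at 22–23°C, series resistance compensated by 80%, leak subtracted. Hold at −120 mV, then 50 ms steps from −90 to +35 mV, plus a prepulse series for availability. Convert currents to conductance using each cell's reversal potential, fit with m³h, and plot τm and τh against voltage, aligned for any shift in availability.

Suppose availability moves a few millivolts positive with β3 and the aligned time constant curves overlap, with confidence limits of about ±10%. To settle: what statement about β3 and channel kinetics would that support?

The recorded current reflects the number of open channels and their driving force, so τm and τh summarize the rise and main decay of the population's conductance. They are useful descriptions even though m³h is not a literal mechanism.

A single τh could conceal a change in a slow inactivation component. However, the fast component normally carries most of the Nav1.5 decay, roughly 80–90% at well-activated voltages. A substantial change in its rate, or a large transfer of amplitude to the slow component, would alter τh or leave obvious residuals. Only an effect on the minor tail could readily escape, which limits the claim without overturning it.

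Overlapping curves would also appear if tagged β3 never reached the channels, since green fluorescence proves only expression. In that case, though, availability should match the GFP control, and it does not. Availability drifts negative during whole-cell recording, and residual series resistance distorts voltage, but either would have to differ systematically between coded groups to imitate β3. With comparable recording times and current sizes, that is unlikely.

The supported statement is that GFP-tagged β3 shifts Nav1.5 availability a few millivolts positive, with no detectable change in activation or the dominant fast inactivation time course beyond that voltage offset, to within about 10%, in these cells at 22–23°C. The offset used for alignment should be reported, because rates at a fixed voltage may still differ. The statement does not extend to recovery from inactivation, slow inactivation or late current.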